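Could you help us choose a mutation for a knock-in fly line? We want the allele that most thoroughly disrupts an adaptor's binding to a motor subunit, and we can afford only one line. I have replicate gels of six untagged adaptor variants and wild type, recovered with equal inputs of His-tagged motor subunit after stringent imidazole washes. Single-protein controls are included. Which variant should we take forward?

Base your choice on adaptor recovered at equal motor input. For each variant, subtract its no-motor background and express the remainder as a fraction of the corrected wild-type value at that dose. Shortlist the lowest, and verify with another capture method before ordering flies.

Tabulate motor recovery separately. Adaptor binding may protect the motor subunit from washing off, so dividing by that band could make a badly impaired allele look mediocre and cost you a good candidate. Use it as a denominator only if recovery consistently matches your motor-only control.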